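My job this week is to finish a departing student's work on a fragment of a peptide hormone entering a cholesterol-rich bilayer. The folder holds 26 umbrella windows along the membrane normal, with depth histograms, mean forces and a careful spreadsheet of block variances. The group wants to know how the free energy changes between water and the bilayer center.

Data like these depart from a smooth model through both sampling error and the model's own imperfections. The spreadsheet covers only the former. If I use it as my Gaussian process noise, the learned length scale could collapse to explain the remainder, leaving a jagged profile. So I need C = K + blockdiag(σf²I, σd²I), where K is the kernel covariance and the histogram noise σf and force noise σd are both unknown. I'll infer them alongside the kernel parameters by sampling the leave-one-out score, with priors that permit much more noise than the spreadsheet suggests.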